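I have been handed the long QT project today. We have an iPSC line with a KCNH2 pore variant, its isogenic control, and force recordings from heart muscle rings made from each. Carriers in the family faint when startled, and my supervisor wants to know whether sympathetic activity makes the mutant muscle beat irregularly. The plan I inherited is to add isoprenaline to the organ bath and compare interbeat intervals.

A quick run could wrongly clear sympathetic activity as a trigger. KCNH2 variants can make sympathetic neurons themselves hyperactive, and isoprenaline bypasses their firing, local release and co-transmitters. It can even steady mutant tissue that nerves would destabilize. I need mutant neurons in these rings, which means about twelve weeks.

I will embed 250,000 iPSCs in 50 µL of 1 mg/mL collagen, in Neurobasal-A with B27, N2 and ascorbate. Days 0–5 require 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT. I also need 100 nM retinoic acid (days 3–10), 10 ng/mL BMP4 (3–15), 10 ng/mL FGF2 (10–15), 5 ng/mL TGFβ1 (10–28) and 2.5 µM DAPT (15–28).

After confirming PHOX2B, TH and DBH, I will place each day-40 organoid between the arms of a four-week ring (80% cardiomyocytes, 20% fibroblasts) for six weeks in equal parts neural and cardiac media. I want all-control, all-mutant and control-muscle/mutant-neuron tissues, the last to isolate the neurons' contribution. Roughly a third may not respond, so I will cast extras and report nonresponders.

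The challenge matters most. I will titrate calcium to half-maximal contraction, record baseline, block cholinergic effects with 100 nM atropine, and add 30 µM nicotine. Because the response can fade, I will analyze the first 30 seconds, comparing interval standard deviation with baseline and across genotypes. Traces will distinguish extra beats from the smooth acceleration expected of coupled controls.

Separate runs get 1 µM isoprenaline, 1 µM propranolol pretreatment, or 50 µM mexiletine before repeat nicotine. Neuronal irregularity can survive propranolol. Mexiletine may suppress it, but acts on both cell types and exceeds clinical levels here. Nicotine on neuron-free mutant rings will check direct effects, and repeat nicotine alone will check desensitization.

The evidence covers few variants in one background, so ours could differ. Any claim of afterdepolarizations will need voltage recordings.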